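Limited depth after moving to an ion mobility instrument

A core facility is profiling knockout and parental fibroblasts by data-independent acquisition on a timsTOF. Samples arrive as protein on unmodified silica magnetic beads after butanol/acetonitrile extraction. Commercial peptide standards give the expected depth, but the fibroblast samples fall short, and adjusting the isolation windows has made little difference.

The usual routine is to digest overnight at room temperature and accept low missed cleavages as proof of success. However, that check overlooks unrecovered protein and can reward the digest with the fewest identifications. No acquisition setting retrieves peptides left on beads. Instead, agitate the beads with heat-stable rapid trypsin in its matching buffer for 60 minutes at 60 °C, using 1 µg per 25 µg of protein. Look for roughly 25% more proteins. Evidence is sparse, so compare identifications on your instrument using four equally loaded preparations of each kind.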